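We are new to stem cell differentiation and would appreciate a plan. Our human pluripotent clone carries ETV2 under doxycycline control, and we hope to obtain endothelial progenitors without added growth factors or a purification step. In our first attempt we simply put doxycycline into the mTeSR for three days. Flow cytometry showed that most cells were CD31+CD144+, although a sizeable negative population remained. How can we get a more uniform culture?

The double-positive fraction after ETV2 induction depends strongly on the medium, even with the same clone and doxycycline dose. In mTeSR it tends to stop around four fifths, so your result need not indicate a faulty line. Advanced DMEM/F12 would be a step backward. What you want is ordinary DMEM/F12 with no insulin, since insulin lowers purity. Check supplement labels as well, because ITS and standard B-27 contain it.

Begin with a dense culture to allow for cell loss. Dissociate to single cells and plate 1–3 million, initially 2 million, per six-well well on Matrigel in mTeSR plus 10 µM Y-27632. A day later, verify that the surface is nearly covered and wash out the maintenance medium. Give serum-free plain DMEM/F12 containing 1 µg/mL doxycycline, refreshing it at 24 and 48 hours. Detach with Accutase at 72 hours, then count and stain.

Purity should pass 95%, with no net growth, so plate extra wells. The evidence covers few lines, and you should confirm both purity and recovery in three independent runs of your own.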